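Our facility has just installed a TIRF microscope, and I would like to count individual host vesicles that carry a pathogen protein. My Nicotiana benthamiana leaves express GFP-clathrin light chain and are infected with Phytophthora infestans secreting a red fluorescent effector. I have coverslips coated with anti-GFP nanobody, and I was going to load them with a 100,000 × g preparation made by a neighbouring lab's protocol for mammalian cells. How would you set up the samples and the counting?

Your coverslip performs an immunopurification, so load it chiefly with the 30,000 × g pellet. Animal vesicles uncoat quickly, whereas plant vesicles carry clathrin into early endosomes. The borrowed protocol may therefore clear away your best material, leaving plenty of green and red particles that seldom coincide.

Make a detergent-free homogenate, remove debris, and pellet first at 30,000 × g and then at 100,000 × g. Gently resuspend each without detergent, load equal tissue equivalents into separate chambers and wash. Over equal areas, count green spots that are also red, then divide by all green spots. Use both the count and the proportion to choose your fraction. The slower pellet's advantage has not been quantified, so this comparison is your own check.

Expect only a few percent of vesicles to show cargo, and image many fields. Estimate chance overlap by shifting one channel.

A red-tagged secreted protein that remains extracellular should wash away. In separate aliquots, confirm that green puncta take up FM4-64 and disperse in Triton X-100 without bait degradation. Overlap alone will not place the effector inside a vesicle.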